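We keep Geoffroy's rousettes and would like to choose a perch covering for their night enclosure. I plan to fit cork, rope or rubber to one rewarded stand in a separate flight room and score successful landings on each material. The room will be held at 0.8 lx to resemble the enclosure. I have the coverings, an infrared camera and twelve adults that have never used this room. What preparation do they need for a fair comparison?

A recorded landing arises when a bat locates the stand, approaches it and takes hold. Your coverings mainly concern the last step, but practice conducted entirely at 0.8 lx could leave animals stuck at the first. The related Egyptian fruit bat may fail to learn a location in such light, despite coping well once it knows the place.

I would teach the route at about 28 lx. Fix the stand permanently, distribute food out of reach to control for odor, and allow free flight until the bats discover the reward. Rotate the coverings evenly, vary the release point, and give three-minute rests after landings. When an individual reaches 80% success two days in a row, lower the light to 0.8 lx and train until it does so again. Only then compare materials, keeping the stand exactly on its mark.

Support for this approach is slim and comes from another species. Check it by starting a few naive animals at each light level and following their daily success before committing the rest.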